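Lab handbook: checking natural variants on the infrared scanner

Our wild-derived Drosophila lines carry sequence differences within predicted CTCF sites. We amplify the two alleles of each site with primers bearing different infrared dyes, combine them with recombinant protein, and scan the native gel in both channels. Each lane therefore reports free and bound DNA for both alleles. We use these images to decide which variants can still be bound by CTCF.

1. Use GST fused to full-length CTCF. This choice matters most, because the eleven-finger domain can fail to shift DNA that the complete protein binds. A functional allele could then be recorded as dead, and changing the detection system does not restore a complex that never formed.

2. Grow the fusion in E. coli and inspect it by SDS-PAGE. Bacteria give sufficient active protein, so precautionary truncation is unnecessary. The calculated mass is around 120 kDa. Cooler induction is the first remedy for breakdown.

3. Prepare dye-labelled probes of 150–250 bp, including a proven site and an unrelated sequence, and reserve a lane for GST alone. These reveal inactive protein, nonspecific binding and binding by the tag, respectively.

4. Assemble reactions with 0.2 µg of protein initially, in pH 7.4 PBS supplemented with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Leave them for 15 minutes at room temperature. Zinc supports finger folding, and the competitor absorbs nonspecific binding.

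5. Electrophorese for three hours at 4°C and 12 V/cm through 3.5% native polyacrylamide in TAE, then scan. The complexes are large and need an open gel.

6. Titrate full-length protein before recording any allele as unbound. The allele must stay free across a series that shifts the proven site, because one amount can overlook weak binding.

7. Treat fingers-only lanes as optional extras. They can separate singly and doubly occupied probes. Load equal moles (pmol = ng ÷ kDa), since equal masses supply more of the smaller protein. There is no dependable figure for how often the fingers miss, so paired lanes are the way to check your own probes.

8. Record an allele shifted only by complete CTCF as bound if the controls are clean. Disrupt its motif if you need confirmation of specificity.

9. Label all calls as in vitro results. Occupancy in the fly needs a separate test, such as chromatin immunoprecipitation.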